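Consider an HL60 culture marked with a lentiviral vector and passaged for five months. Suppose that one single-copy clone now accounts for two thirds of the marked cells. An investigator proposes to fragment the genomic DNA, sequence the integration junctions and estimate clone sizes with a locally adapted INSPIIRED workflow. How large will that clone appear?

The clone is liable to look too small, and occasionally it will hardly appear at all.

Filtering causes the larger error. Although most HL60 sites survive the 95% BLAT identity cutoff, some real sites lose nearly all their reads, leaving an apparently polyclonal sample. Counting adds a second error. Even with maximum-likelihood correction, shear lengths can place a clone of this size at around half or less, probably because it exhausts the available lengths.

To detect these errors, filter one set of alignments at 95%, 80% and no cutoff, and examine sites that rise sharply. Compare pipelines as well, since a site can be missed at all three settings. Check each counting method against a single-copy clone diluted to known fractions.

Where a site is being lost, adopt the complete BWA-based IS-Seq package, libraries included, with mapping-quality threshold 0. Estimate the large clone as its share of all unique molecular identifiers, or of raw reads if identifiers are unavailable, and allow for a result up to about ten percentage points low.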